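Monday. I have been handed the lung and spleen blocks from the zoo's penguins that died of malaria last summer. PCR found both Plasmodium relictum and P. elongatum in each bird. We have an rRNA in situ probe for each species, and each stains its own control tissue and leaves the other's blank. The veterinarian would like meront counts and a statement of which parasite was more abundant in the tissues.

What is my denominator? Adding the two counts would hide any meronts that neither probe labels, flattering the better-detected species. Clean controls don't exclude such losses in mixed infections.

So I need a genus-probe section between the two species sections, from every block, since losses can vary between specimens. Matching regions will give me densities R (relictum), E (elongatum) and G (genus). If R + E falls below G beyond the variation between repeated genus sections, I'll report 1 − (R + E)/G as unassigned. The relictum share then lies between R/G and 1 − E/G.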